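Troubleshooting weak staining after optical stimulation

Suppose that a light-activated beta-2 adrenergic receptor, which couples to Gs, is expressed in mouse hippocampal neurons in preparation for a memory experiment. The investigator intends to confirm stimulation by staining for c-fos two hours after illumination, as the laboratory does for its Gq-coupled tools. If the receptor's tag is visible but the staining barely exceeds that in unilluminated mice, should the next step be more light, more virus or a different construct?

None of these changes is justified until the stain has been shown to report the pathway. A functioning Gs-coupled receptor can leave c-fos apparently unchanged. In mouse AgRP neurons, two hours after agonist, a Gs-DREADD raises phosphorylated CREB (pCREB) without a detectable c-fos increase, although it drives feeding for days. A Gq-DREADD in those neurons gives strong c-fos without a detectable pCREB increase. Success with Gq tools therefore does not validate the stain for Gs.

A light-driven receptor in hippocampus need not share that pattern, and its timing may differ. The possibility is enough to make weak c-fos ambiguous, and raising the light or viral dose risks damaging tissue to fix a receptor that already works. Proceed as follows.

1. Keep the construct and stimulation settings. Assign about three expressing mice to illumination and three to sham treatment, matching tethering, handling and access to food.

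2. Collect tissue at the planned time. If resources allow, add an earlier collection with its own controls.

3. Stain adjacent sections for pCREB, the first candidate, and for c-fos. Include known positive tissue for each antibody, so that a failed stain can be recognised. Immunostain the receptor's tag if cells are hard to identify.

4. For each mouse, calculate the percentage of receptor-positive cells beneath the fibre that contain each marker.

5. If pCREB separates the groups, size a confirmatory experiment on that difference and its variation between mice, and add illuminated reporter-only controls. Size the memory experiment separately, on the expected behavioural effect.

Accept c-fos as a test of activation only if it follows stimulation in this pilot. If neither marker responds while the positive tissue stains well, examine timing, light delivery and expression. If pCREB rises above the controls, keep the construct and settings and proceed to the memory experiment.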